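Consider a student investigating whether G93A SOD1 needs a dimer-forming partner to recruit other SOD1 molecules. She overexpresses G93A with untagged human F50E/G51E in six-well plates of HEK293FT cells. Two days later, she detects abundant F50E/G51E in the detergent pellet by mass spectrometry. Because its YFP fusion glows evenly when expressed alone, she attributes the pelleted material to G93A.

This pellet cannot establish recruitment. Although almost native when purified, untagged F50E/G51E becomes roughly as insoluble as the ALS mutant A4V under these conditions, with no other mutant present. Even fluorescence shows only that a fusion lacks visible inclusions.

The proper control is to fractionate the untagged monomer alone, matching cells, expression, timing and detergent. Calculate pellet signal divided by supernatant signal, with wild-type and A4V standards. Appearance in the pellet is a usable readout only when this baseline lies near wild type. Otherwise, recruitment requires independent evidence of association.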